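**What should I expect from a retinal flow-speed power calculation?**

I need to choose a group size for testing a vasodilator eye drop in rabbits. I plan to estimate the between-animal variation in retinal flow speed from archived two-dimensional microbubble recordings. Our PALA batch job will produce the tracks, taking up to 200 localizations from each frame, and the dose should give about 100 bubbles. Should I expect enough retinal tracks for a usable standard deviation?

You may well get no retinal vessels to measure. PALA capped at 200 can drop that whole layer in rabbits, even when the expected bubble count is below the cap. A standard deviation from a few stray tracks would give you a meaningless group size.

Before launching the batch, process one recording twice, with removal of the cap as the sole difference. Keep the per-frame counts and use the vitreous as your background reference. If coherent retinal vessels appear above it, the cap was concealing usable signal. If they don't, look into filtering, plane, sensitivity and perfusion.

Don't feed the uncapped speeds into your calculation either, since false localizations make that output unreliable. Use a complete eye pipeline that resolves the retina with low background. At 15.625 MHz and 1,000 frames per second, the working package combines registration, adaptive clutter filtering, high-pass filtering, vitreous noise subtraction, direction splitting, Gaussian localization and tracking. Copy it in its entirety, compute one retinal speed summary per rabbit, and size your groups from the spread of those values.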